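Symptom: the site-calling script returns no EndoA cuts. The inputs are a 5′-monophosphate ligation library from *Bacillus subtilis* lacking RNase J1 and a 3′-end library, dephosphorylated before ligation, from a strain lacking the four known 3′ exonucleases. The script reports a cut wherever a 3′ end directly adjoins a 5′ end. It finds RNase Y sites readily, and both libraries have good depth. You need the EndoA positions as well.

The likely cause is the requirement that the ends adjoin. EndoA's downstream product starts with a hydroxyl at +1 and escapes ligation. It enters your library after an unknown activity removes two nucleotides, creating a monophosphate at +3. RNase Y makes a monophosphate directly, so its sites pass.

To recover the missing cuts, follow these steps.

1. For each 3′ end at transcript position n, search for a 5′ peak at n + 3 as well as n + 1.
2. For these gapped pairs, place the candidate cut between n and n + 1, and check for the EndoA recognition motif.
3. Examine peaks slightly farther downstream before counting them separately. Repeated trimming can give several from one cut.
4. Verify n + 1 with a kinase-treated library or end-enriched sequencing with cDNA circularization.
5. Check that deleting EndoA removes the original and shifted ends, allowing for local RNA abundance.

The offset holds at many EndoA sites in this background. Measure it afresh before using the script on wild-type cells or another species.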